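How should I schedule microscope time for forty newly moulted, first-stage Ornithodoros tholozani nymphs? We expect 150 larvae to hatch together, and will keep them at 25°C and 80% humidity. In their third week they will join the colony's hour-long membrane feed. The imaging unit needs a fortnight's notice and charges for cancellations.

Best answer: Your timetable assumes that equipment serving the older animals will also feed the youngest. Where development waits on a meal, a feeder that hatchlings cannot use means that the countdown never begins. These larvae rarely manage a membrane, probably because they are too little to attach, so you risk paying for an empty session while blaming slow moulting.

Schedule an overnight immersion, which most survive and which lets them engorge. Between days 14 and 32 after hatching, put them in fives into 100 µL of heparinized bovine blood at 35°C. Next day, wash three times in phosphate-buffered saline, dry, and return engorged larvae to the incubator, one per ventilated tube. Try a few tubes first, leave room to refeed flat larvae a week later, and book once the trial has shown your moulting time and yield.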